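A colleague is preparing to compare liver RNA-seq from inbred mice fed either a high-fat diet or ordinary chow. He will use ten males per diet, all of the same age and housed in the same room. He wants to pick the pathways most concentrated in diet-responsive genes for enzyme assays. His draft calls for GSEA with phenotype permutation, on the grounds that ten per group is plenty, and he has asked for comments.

Variation between RNA-seq replicates differs enormously with their source. Median dispersion is typically below 0.005 for technical repeats, around 0.02–0.13 for cultured cell lines, and around 0.15–0.3 for unrelated individuals. This matters because, in simulations at 0.01 and under, phenotype permutation with the signal-to-noise metric finds abundant enrichment among randomly distributed changes, even with good replication. The effect shrinks with rising dispersion and is largely gone at 0.3.

Closely matched inbred mice may fall between those ends. Whether real livers suffer the problem is an open question, so the draft needs a check before it commits to a test.

First, he should filter and normalise the counts in edgeR, estimate dispersions with diet in the model, and take the median. A value near 0.3 lets his plan stand. A value of 0.01 or less makes the preranked analysis below his default.

For anything in between, he should draw about 100 gene sets at random from his expressed genes, copying the sizes of his real pathways. He should run them through exactly the analysis he proposes, with the true diet labels, and repeat with a few new draws. Random sets have no systematic excess of responsive genes, so they reveal whether the test is calling ordinary sets significant. A level plot of gene score against read count cannot give that assurance.

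If virtually none reach FDR < 0.05, he keeps phenotype permutation. If many do, he should order genes by their signed diet effect and run preranked GSEA without weighting. That permutes genes and is apt to overcall co-regulated pathways, so each assay candidate should then also pass camera, which takes correlation into account.

The recommendation is to approve the animal work and add the random-set check before any enzyme assays are chosen.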